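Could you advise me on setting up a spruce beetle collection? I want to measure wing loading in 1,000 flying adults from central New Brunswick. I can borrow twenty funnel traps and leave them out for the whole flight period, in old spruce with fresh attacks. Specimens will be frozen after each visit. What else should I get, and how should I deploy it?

Most people would fret about missing the flight peak, but your traps will be out throughout.

The open decision is which version of the species' chemical call to broadcast. Different populations can produce different mixtures, and a supplier's regional recipe needn't be the one yours responds to best. A mismatch gives no warning beyond a small catch.

For you the catalogue would suggest the Atlantic lure, which is based on frontalin. It takes few beetles in your province, probably for just this reason, and would be likely to leave you with half your sample or less.

Choose by what eastern beetles emit. Get MCOL and seudenol, pair them with spruce terpenes, and omit frontalin. MCOL is marketed for the Rockies, but don't let that deter you. This combination brings in around four to eleven times as many beetles in New Brunswick, though it hasn't been widely tested. Keep traps at least 15 m apart, and confirm species and sex before measuring, as most of the catch will be male.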